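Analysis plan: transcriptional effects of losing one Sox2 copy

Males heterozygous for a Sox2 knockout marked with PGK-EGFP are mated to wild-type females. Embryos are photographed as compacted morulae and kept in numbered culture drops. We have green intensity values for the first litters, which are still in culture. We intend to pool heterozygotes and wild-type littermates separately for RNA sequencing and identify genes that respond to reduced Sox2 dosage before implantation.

The usual first move would be to call green morulae heterozygous and dark morulae wild type, since PGK is considered constitutive. However, a knocked-in PGK reporter can stay weak until its host gene is strongly transcribed. That happens around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2. Nearly half of our dark morulae could therefore be carriers, which would dilute any expression difference. We will assign groups as follows.

1. We will take the blastocyst stage as the provisional onset, based on strong zygotic Sox2 transcription. Maternal stores and trace earlier expression do not count. The morula images will not be used to assign genotype.

2. We will predict the green fraction as p = t × d, where t is the transmission probability, 0.5, and d is the fraction of carriers detectable. This gives p near zero in morulae and near 0.5 after onset, with dim carriers in between. If a second, unlinked reporter is added, it will get its own onset, and the fraction showing both colours will be pA × pB.

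3. We will image a pilot set individually through embryonic day 4.5 beside known noncarriers, then genotype each embryo by PCR. At each stage, d is the number of visible carriers divided by all carriers. This check matters because the evidence for host timing is qualitative and covers only two loci, and fluorophore brightness and maturation may contribute.

4. We will collect both pools at the earliest stage that separates carriers cleanly, provisionally day 4.5.

5. Before making libraries, we will confirm that about half the embryos are green. A shortfall will prompt genotyping of dark embryos. We will also immunostain samples of both pools for SOX2, remembering that heterozygotes retain a working allele.

The differential expression analysis will therefore describe late blastocysts. Any comparison of morulae will require molecular genotyping of each embryo.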